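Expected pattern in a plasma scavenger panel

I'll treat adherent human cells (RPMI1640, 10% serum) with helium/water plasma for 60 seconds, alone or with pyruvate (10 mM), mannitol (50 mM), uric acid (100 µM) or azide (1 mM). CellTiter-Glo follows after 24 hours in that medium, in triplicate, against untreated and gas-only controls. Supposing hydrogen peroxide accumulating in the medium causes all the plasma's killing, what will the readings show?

Let's start with what each additive does to peroxide. Pyruvate consumes it directly, and at 10 mM it is in large excess, giving a half-life of very roughly a minute or less. Mannitol, urate and azide intercept shorter-lived species and remove little accumulated peroxide.

Our scavenger wells also differ from the controls by spending 24 hours with an additive, and that effect won't cancel. Could toxicity hide a rescue? It would have to remove most of the signal. Pyruvate and urate are usually well tolerated at these levels, and mannitol adds only about 50 mOsm. Azide is the likeliest to matter, because it inhibits respiration and we are measuring ATP, although glycolysis in glucose-rich medium usually compensates in large part. It also inhibits catalase, which can worsen peroxide injury. Neither effect conceals protection here, since we expect none from azide. Scavenger-only wells would let us separate the two.

So we expect untreated and gas-only wells near 100%, a marked drop with plasma alone, and restoration to near control with pyruvate. Mannitol and uric acid should read about the same as plasma alone, and azide should read the same or somewhat lower.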